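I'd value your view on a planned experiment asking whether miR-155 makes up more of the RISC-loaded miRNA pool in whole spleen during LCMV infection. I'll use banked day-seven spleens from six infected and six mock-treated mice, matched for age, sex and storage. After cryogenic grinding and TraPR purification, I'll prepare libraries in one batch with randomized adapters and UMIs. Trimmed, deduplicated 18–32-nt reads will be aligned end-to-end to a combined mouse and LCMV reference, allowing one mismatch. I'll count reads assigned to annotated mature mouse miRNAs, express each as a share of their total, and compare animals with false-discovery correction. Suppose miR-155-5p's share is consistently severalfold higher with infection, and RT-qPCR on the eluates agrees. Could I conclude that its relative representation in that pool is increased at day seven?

What you are counting is miR-155-5p molecules as a fraction of the mouse miRNAs recovered in Argonaute complexes, so the test is whether that fraction could rise severalfold with no real change in the pool. Infected spleen contains viral RNA and debris from dying cells, but TraPR retains most free RNA on the resin while loaded complexes pass through. Any fragments that escape would still need to align end-to-end to mature miR-155, and the combined reference gives viral reads their proper destination. Because the denominator includes only annotated mouse miRNAs, other small RNAs would mainly cost sequencing depth.

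Ligation and amplification biases are reduced by randomized adapters and UMIs, and what remains should affect both groups similarly. Agreement from RT-qPCR argues further against a library artefact, although it shares the same purification. Infection could alter miRNA tailing, causing some reads to fail alignment, but this is unlikely to create a consistent severalfold difference. Exchange of guides after lysis is also improbable, since Argonaute holds them tightly, and matched storage with cryogenic grinding leaves little reason to expect selective loss in one group.

The day-seven spleen will have a very different cellular makeup, with many activated T cells rich in miR-155 and possibly altered red cell content. A fall in other abundant miRNAs could also lift its share. These effects would undermine a claim about induction within each cell, absolute abundance or loading efficiency. Your claim, however, concerns relative representation in whole spleen, and both are real ways for that to change. If the share were actually unchanged, I would expect overlapping values between groups, and I see nothing in this workflow likely to separate them so widely.

Given the result you describe, you could conclude that miR-155-5p makes up more of the RISC-loaded miRNA pool in whole spleen at day seven. I am confident that the risk of an artefact of that size is low, and I would go ahead as planned with that wording.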